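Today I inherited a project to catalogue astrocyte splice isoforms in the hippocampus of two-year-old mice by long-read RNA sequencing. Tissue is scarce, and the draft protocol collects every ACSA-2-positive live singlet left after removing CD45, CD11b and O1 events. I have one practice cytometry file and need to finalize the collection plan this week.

Taking everything is tempting, but I could catalogue other cells' isoforms. In adult whole brain, ACSA-2-intermediate events get past these exclusions carrying endothelial and neuronal RNA. Killing neurons during dissociation doesn't remove all their transcripts. I'll distinguish the intermediate cloud from the bright one using forward and side scatter, then collect just the bright cells. I can't assume this transfers to aged hippocampus, where real astrocytes might stain dimly. First I'll test narrow and broad sorts against unsorted material by qPCR, looking for enriched Aqp4 with minimal Syt1 and Pecam1.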